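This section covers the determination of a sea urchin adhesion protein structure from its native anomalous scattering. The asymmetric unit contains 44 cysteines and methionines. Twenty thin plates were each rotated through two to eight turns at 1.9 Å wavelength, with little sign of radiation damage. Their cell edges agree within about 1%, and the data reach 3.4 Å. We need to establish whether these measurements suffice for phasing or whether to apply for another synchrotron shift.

Sufficiency will be judged only after every consistently indexed, unmerged sweep has gone through phenix.scale_and_merge with Friedel pairs unmerged. Its local scaling and anomalous weighting protect a signal of about 1%. Conventional scaling can obscure that signal, making adequate data look hopeless and extra beam time look necessary. We will set minimum_datafile_fraction to 0.05 so that shorter sweeps are retained.

Encouraging signs will be an overall half-set anomalous correlation of roughly 0.6 or more, multiplicity of a few hundred with mates counted separately, and overall I/σ comfortably over 100. Multiplicity and I/σ of several dozen may look generous yet still be inadequate. These guides rest on a single protein, so we will also assess an XSCALE merge, whose relative performance is unknown.

The deciding test will be up to 10,000 SHELXD trials, truncated where SHELXC's d″/σ drops to 1.3–1.4. A distinct group with high CCall and CCweak, confirmed by density modification, will establish success. If signal remains weak, we will request time for long, low-dose sweeps from good, isomorphous crystals.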